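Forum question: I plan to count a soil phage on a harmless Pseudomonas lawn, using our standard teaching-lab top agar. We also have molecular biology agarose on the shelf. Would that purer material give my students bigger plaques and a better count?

Best answer: Standard top agar, usually 0.5-0.75%, is what catches my eye. Concentrated gels slow phage diffusion. For T5-like phages on E. coli, they shrink plaques and give titers two- to fourfold below those in 0.3% agar. Agarose disappoints too: at 0.2-0.3%, it gives plaques at most half as wide as agar does, probably by gelling more strongly, and about a third fewer. Your phage may differ, so plate one dilution series in triplicate in your standard overlay, 0.3% agar, 0.2% agar and 0.3% agarose. Choose 0.3% agar unless another performs better.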